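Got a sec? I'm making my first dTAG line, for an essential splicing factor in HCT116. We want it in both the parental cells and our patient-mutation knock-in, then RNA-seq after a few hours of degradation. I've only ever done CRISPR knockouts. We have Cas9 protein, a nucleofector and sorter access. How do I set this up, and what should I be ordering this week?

I'd knock FKBP12(F36V) into the endogenous locus using Cas9 RNP and two plasmid donors, one GFP and one mCherry. Every allele needs tagging, and sorting double positives enriches for that. Choose a terminus known to tolerate tags.

This week, order two or three synthetic guides cutting within about 15 bp of the insertion site, plus donors with 500 to 800 bp arms and the guide sites disrupted. For the C terminus, use linker, FKBP12(F36V), 2xHA, P2A and fluorophore. If an arm spans the patient mutation, match the donors to each allele so you don't revert it. Also get genotyping primers outside the arms, an antibody against your protein, dTAGV-1 and its inactive control, dTAGV-1-NEG.

Nucleofect both lines in parallel, starting with 200,000 cells, 40 pmol Cas9, 100 pmol guide and 1 µg total donor. Sort single cells after 7 to 10 days. Confirm the junctions, mutation and absence of untagged protein, and allow two to three months overall. If tagging impairs growth or expression, switch termini. A tag that wild-type protein tolerates may cripple an already weakened version even without degrader, so consider this if your mutant line has no wild-type copy and only the parental line yields fully tagged clones.

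Test 50 to 500 nM dTAGV-1 over one to six hours by western. Sequence two or three clones per background soon after depletion, including control compound and treated untagged cells. Use rRNA depletion and deep paired-end reads, since poly(A) selection underrepresents unspliced transcripts.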